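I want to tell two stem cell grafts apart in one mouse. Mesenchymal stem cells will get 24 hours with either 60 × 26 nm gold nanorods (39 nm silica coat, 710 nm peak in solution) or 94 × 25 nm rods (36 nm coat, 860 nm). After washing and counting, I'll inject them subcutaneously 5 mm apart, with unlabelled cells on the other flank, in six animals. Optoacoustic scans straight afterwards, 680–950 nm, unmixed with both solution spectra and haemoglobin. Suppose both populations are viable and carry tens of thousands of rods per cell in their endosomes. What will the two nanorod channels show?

Let's follow the rods into the endosomes, because unmixing only works if their spectra there resemble the ones we supply. Tens of thousands of rods per cell will be tightly packed, and neighbouring gold cores can couple, broadening and shifting their peaks. If that happened strongly, we could lose signal or assign it to the wrong channel.

So how close can the cores get? Even with shells touching, we have about 78 nm between gold surfaces for the short rods and 72 nm for the long ones. Strong coupling needs gaps around a rod's width or less, and ours are about three widths. The shells would have to lose most of their thickness to change that. Silica can dissolve gradually, but such extensive loss is unlikely with coats this thick after one day of labelling. They also keep the endosomal contents away from the most sensitive region around the gold, so we expect only small shifts against a peak separation of 150 nm.

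Next, could tissue distort the spectra? Blood and water absorb unevenly across this range, changing the light that reaches a target. That matters at depth, but our grafts sit just under the skin, both peaks lie within the scan, and haemoglobin is included in the fit. We might see slight cross-talk, though hardly enough to swap identities. A 5 mm spacing is also well above the resolution of a typical small-animal scanner, provided the injected volumes stay separate.

We should therefore see two distinct spots about 5 mm apart, with the 710 nm channel marking the graft carrying the 60 × 26 nm rods and the 860 nm channel marking the graft carrying the 94 × 25 nm rods. Each should show little signal in the other's channel, and the unlabelled flank should stay near background in both. The solution spectra should be adequate to tell the grafts apart.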